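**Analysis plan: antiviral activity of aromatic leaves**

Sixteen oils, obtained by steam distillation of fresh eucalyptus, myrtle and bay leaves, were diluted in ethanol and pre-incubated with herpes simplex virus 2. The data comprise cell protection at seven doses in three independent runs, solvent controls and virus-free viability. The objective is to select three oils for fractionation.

These samples are distillates, so they contain the leaves' volatile constituents. Chlorophyll and its breakdown product pheophorbide A are nonvolatile and stay in the still. In alcoholic leaf extracts, traces of that pigment can explain all protection against an enveloped virus, even after dark incubation, and selection should rest on protection beyond its predicted effect. Diluting a distilled oil in ethanol introduces none, so we will use conventional potency ranking.

Protection will be scaled between the infected and uninfected solvent controls. Doses that reduce virus-free viability will be excluded. Oils will qualify if protection is dose-dependent, exceeds 80% and is clearly above control noise. We will fit dose-response curves, report EC50 values with confidence intervals, and select the three lowest. Close results will be decided by the ratio of toxic to protective concentration. Fractions will be retested in the same way.

Evidence on the pigment is mixed across laboratories. Anyone extending this plan to solvent extracts of the leaves should quantify it and check the pure compound in this assay first.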